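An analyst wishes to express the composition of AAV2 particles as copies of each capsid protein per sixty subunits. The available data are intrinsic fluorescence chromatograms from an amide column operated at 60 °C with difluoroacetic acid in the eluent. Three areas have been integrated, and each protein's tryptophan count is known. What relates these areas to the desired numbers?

Fluorescence arises mainly from tryptophans, so area A is approximately proportional to copies n times tryptophan count W. Hence nᵢ = 60(Aᵢ/Wᵢ)/Σ(Aⱼ/Wⱼ), provided the peaks are separated.

Heating weakens HILIC retention, and overlap transfers a net area δ from VP1 to VP2. Their apparent ratio becomes [(A₁ − δ)/(A₂ + δ)] × (W₂/W₁). For similar areas, transferring one third halves the ratio and can reverse their ranking. Because δ recurs with every injection, averaging cannot remove it.

Therefore, shrink δ by running near 25 °C. This temperature has limited support, so confirm that your VP1/VP2 valley approaches baseline.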